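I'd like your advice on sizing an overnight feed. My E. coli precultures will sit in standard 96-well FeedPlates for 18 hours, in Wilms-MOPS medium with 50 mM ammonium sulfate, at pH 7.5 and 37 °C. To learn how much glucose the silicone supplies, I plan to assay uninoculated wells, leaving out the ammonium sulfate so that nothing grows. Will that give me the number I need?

Keep the ammonium sulfate in, or your estimate will be about double the measurable delivery. In your plates and conditions, ammonium beyond roughly 20 mM halves delivery into cell-free Wilms-MOPS.

Prevent growth with 0.2 g/L sodium azide (toxic) instead. Using 1 mL per well, assay three separate wells at each of several times through 18 hours, allowing for evaporation. Fit glucose mass = rate × time + initial burst, staying under 13 mg. The "high release ++" silicone is nearly insensitive to ammonium in this medium and would need its own curve. Size your feed from the complete-medium fit.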